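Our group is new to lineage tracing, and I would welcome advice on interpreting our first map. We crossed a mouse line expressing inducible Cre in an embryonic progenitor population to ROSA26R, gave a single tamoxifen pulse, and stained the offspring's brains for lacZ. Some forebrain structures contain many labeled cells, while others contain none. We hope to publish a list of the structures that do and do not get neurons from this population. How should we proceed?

You can list the stained structures as recipients. The others remain open, because visible label requires a recombined ancestor and a reporter that is still active.

Put your first effort into the driver. With the right one, ROSA26R reveals most neurons of the adult forebrain. Make sure Cre works efficiently in progenitors before they generate the neurons you care about, test tamoxifen on consecutive days, and delete any leftover neomycin cassette.

Then test whichever negatives your argument needs. Laboratories have not all found the same coverage, and ROSA26R seems to underreport neurons from Fgf8-CreER and Fgf17-CreER progenitors even in late gestation. This is a qualitative observation without an explanation, and your lineage may behave differently.

To find out, mate your driver separately to ROSA26R and Tau-lox-STOP-lox-mGFP-IRES-nLacZ. The latter cross-checks neurons but will not show progenitors. Use one tamoxifen schedule, one age such as E18.5, and equivalent sections. Neurons appearing only in the Tau brains suggest ROSA26R missed them. Describe anything still blank as having no detectable contribution with the driver, timing and reporters used.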